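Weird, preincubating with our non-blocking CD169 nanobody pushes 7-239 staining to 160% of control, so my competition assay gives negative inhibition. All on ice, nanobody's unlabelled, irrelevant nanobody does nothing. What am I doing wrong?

Probably nothing. Your nanobody most likely enhances 7-239 binding. Sialic acids on the cell's own surface can partly mask CD169 from this clone, and some non-blocking nanobodies appear to release that masking. Yours could also be stabilising a favourable conformation. Working on ice makes increased surface expression unlikely, and the irrelevant nanobody argues for a specific effect.

To check, titrate 7-239 with and without saturating nanobody. A leftward shift with the same plateau suggests better apparent affinity, while a higher plateau suggests more accessible epitopes. Allow about an hour for staining, as binding is slow on ice. Unmasking could give either, so also pretreat cells with neuraminidase (0.4 U/ml, one hour, 37 °C) or buffer. Brighter 7-239 staining with a smaller nanobody boost supports unmasking.

The main artefact to exclude is aggregated nanobody trapping antibody on the cells, so spin it hard or use a monomeric size exclusion fraction, and include CD169-negative cells. If you detect 7-239 with a secondary, also run nanobody plus secondary alone to catch cross-reactivity.

If those are clean, report the result as 160% of control binding, with no competition detected, rather than clipping it to zero inhibition. Include unlabelled 7-239 as a positive competitor to show that the assay works. Should you need independent evidence that both bind together, use sequential binding to recombinant CD169 by BLI or SPR. Just avoid using 7-239 intensity to quantify CD169 when the nanobody is present or sialylation differs, since it reflects accessibility as well as abundance.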